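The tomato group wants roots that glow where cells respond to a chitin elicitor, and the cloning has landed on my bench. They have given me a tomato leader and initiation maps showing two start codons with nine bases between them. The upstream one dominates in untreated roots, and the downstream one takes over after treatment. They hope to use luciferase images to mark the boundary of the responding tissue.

The standard move is to add one base and attach luciferase at the downstream start, but that leaves scanning ribosomes free to miss the upstream start and light up resting roots. Such a glow would blur the boundary they want.

I will pair a strong upstream context, rich in adenine with a purine at −3, with 15 extra nucleotides between the starts. I want both because each can leave residual expression by itself. Nine native bases, the spacer and one frameshifting base total 25, which is out of frame. I will retain the full leader and make sure the junction contains neither a new start nor a stop in the decoy frame.

Strengthening a start that must later be skipped feels risky, yet elicited ribosomes can still bypass one. That is known for just one leader, so tomato needs its own test. I will measure light and transcript in mock and treated roots, including frameshift-only, single-change and in-frame controls. If the contrast is poor, I will tune the context and alter the spacer in threes.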